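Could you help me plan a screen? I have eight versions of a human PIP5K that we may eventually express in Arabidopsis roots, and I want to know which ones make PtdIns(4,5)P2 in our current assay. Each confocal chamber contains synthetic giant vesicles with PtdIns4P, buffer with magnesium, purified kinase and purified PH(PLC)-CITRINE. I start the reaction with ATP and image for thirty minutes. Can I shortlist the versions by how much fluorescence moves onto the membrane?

Yes, recruitment is a suitable screen here. It becomes unreliable inside Arabidopsis roots, where PH(PLC) can remain cytosolic despite a large increase in its lipid. The suspected explanations are competition from endogenous proteins and rapid turnover. Your chambers contain purified components, with no plant proteins to cover the product and no phosphatases or phospholipases to remove it, so go ahead with the imaging.

1. Use the same vesicle batch, kinase concentration and sensor concentration throughout, and hold the microscope settings constant.
2. Include chambers without ATP and without kinase to establish the baseline. Use vesicles made with PtdIns(4,5)P2 as a positive control.
3. Image the vesicle equators at regular intervals. Subtract the background and divide the rim intensity by that of the surrounding solution.
4. Average several vesicles per chamber, and repeat each reaction in at least three independent chambers.
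5. Shortlist the versions whose signal rises reproducibly above baseline. Compare the early slopes, since binding can level off later.

The resulting shortlist will tell you which versions are active on these vesicles under your assay conditions.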